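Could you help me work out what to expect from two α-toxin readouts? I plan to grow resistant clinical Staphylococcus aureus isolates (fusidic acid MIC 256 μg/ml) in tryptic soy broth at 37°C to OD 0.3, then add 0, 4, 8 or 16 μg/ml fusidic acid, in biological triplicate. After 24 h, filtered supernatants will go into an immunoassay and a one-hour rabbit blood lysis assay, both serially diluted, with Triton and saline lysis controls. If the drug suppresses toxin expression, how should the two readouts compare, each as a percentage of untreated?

The immunoassay measures toxin antigen, while rabbit cell lysis measures activity. Fusidic acid inhibits translation, so it should change how much toxin is made without changing the activity of each finished molecule. A wrong answer despite good Triton and saline controls would most likely originate in the supernatant, since those controls only define the limits of lysis.

Fewer bacteria could lower both readings and mimic suppression. However, the doses are only 1/64 to 1/16 of the MIC, are added to established growth, and leave 24 hours for cultures to reach a plateau. Explaining a halving of toxin would take roughly a halving of biomass, which is unlikely here. An OD reading at harvest would confirm this.

Other haemolysins could contribute to lysis. Rabbit erythrocytes are exceptionally sensitive to α-toxin, however, so it should dominate a one-hour endpoint in diluted supernatant unless an isolate makes very little.

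Shed protein A could bind the assay antibodies and register as toxin, which neither lysis control would detect. If it supplied a fifth of the untreated signal and stayed constant, a true fall to 25% would read as 40%. It should matter little in an assay designed for staphylococcal supernatants, but can be substantial with unprotected rabbit IgG. Substituting an irrelevant, matched antibody would show whether Fc blocking is needed.

If expression is suppressed, both readouts should fall to roughly the same percentage of untreated. The comparison should use concentrations interpolated within the immunoassay's working range and the reciprocal dilution giving 50% lysis. For example, a fourfold reduction should give about 25% antigen and move the lysis endpoint from 1:160 to 1:40, also 25%. Percentage lysis at a single dilution need not match, because that response is sigmoidal and saturates.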